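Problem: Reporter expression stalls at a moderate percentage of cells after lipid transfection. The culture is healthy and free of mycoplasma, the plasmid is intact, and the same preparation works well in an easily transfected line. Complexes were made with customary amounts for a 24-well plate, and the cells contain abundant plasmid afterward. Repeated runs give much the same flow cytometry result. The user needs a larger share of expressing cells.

Explanation: Abundant plasmid with modest expression argues against poor delivery. In lines with active DNA sensing, such as PC-3, surplus plasmid probably sets off defenses that hold expression back. Increasing DNA is then counterproductive, while a tenfold reduction can raise the number of positives by half or more.

Corrective steps, of which the first three matter most:

1. Plate 50,000 cells per well and test 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid, each in three wells. For PC-3, the recommended starting dose is 0.1 µg.
2. Hold the lipid constant throughout, using 2.75 µL of Lipofectamine LTX for PC-3. The unusually high ratio at low doses is intended.
3. Leave out empty vector. Its effect is untested here, but it replaces the very DNA load being removed.
4. Read percent positive, fluorescence intensity and viable cell number at both 24 and 48 hours, as their optima can differ.
5. Select the lowest dose on the plateau of the measure you need. For sorting, use viable number multiplied by positive fraction.
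6. To check for an immune response, compare all doses with a lipid-only control by IFNL1 RT-qPCR or interferon lambda ELISA. In PC-3, expect the transcript to fall severalfold at the low dose. Most downstream antiviral genes remain induced and are unsuitable indicators.
7. Test transfection with serum present for a possible small gain.
8. If efficiency remains inadequate, consider electroporation, which can reach most PC-3 cells with less immune activation.

Limits: Expect little benefit in HEK-293T, which has very little cGAS, STING or IFI16, or in T cells, where uptake may be the obstacle. Identify candidate lines by cytokine induction after transfection, since sensor expression alone is unreliable. Support for this fix is confined to a narrow set of conditions, so verify it with your own reagent and plasmid. Success does not establish an immune cause, because the changed ratio may itself improve the complexes.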